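A plant biochemist would naturally assume that one buffer makes a fair test of pectate lyases, enzymes that break down cell walls. But I read that their preferred acidities differ widely, so an enzyme that readily softens leaves at its own best pH can look almost dead in the shared buffer.

Peptide mass spectrometry has a similar trap. Peptides are identified by breaking them in collisions, and some highly charged ones do best at about half the default energy, probably because a loosely held proton eases cleavage. At the default, their signals look feeble.

In both, a common setting suits some candidates better than others. Now for my own job.

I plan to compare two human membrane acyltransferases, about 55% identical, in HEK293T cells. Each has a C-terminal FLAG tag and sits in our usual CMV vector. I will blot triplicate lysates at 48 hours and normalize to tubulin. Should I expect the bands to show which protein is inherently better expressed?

My vector is the buffer or the collision energy, and the coding sequences are the candidates. Whichever it suits less will be underrated, though I can't predict which. Interplay with the 5′ untranslated region may be responsible, but the evidence is thin.

So I expect only a ranking for this vector, and even a large gap could vanish in another. I'll move both sequences, with tags and Kozak sequences unchanged, into a backbone with a different 5′ untranslated region. I'll test all four constructs together, using two plasmid preparations each. If the ratio between the proteins shifts, I'll report it as vector-dependent.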